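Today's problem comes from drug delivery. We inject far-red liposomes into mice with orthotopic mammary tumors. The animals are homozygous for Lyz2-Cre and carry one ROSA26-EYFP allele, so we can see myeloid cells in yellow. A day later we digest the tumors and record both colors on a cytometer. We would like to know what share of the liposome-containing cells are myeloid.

If you just count yellow cells, you will credit much of the myeloid uptake to other cell types. This reporter marks most neutrophils in healthy blood, but inside such a tumor you should be prepared to miss four in five. You may also miss half the monocytes, macrophages and CD11b+ dendritic cells, even with two Cre copies.

So let antibodies define your populations. Stain for CD45, CD11b, Ly6G, Ly6C, F4/80, CD11c and MHC II. Divide the number of liposome-positive cells that are myeloid by these markers by the number of all live liposome-positive cells. That is your answer.

Then find out what yellow was missing. Within each population, measure the EYFP-positive fraction, setting the threshold on a tumor from a Cre-negative mouse. Run blood and lung from your reporter animals too. Lung neutrophils should label better, and almost uniformly yellow alveolar macrophages tell you that the genetics work.

The evidence for my round numbers is narrow, and laboratories disagree, so make this check at your own endpoint before trusting color alone.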